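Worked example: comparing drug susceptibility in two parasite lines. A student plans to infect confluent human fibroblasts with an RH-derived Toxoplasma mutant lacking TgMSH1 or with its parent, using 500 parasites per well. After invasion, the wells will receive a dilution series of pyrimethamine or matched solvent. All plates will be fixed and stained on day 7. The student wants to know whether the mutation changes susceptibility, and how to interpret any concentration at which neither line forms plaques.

The choice of endpoint depends on the drug as well as the strain. In atovaquone, this mutant and its parent both leave empty wells at days 5–7, and the mutant's severalfold survival advantage emerges by about day 12. Day 12 also separates them in clopidol, antimycin A and myxothiazol. With those mitochondrial inhibitors, an early reading can mistake survivors for dead parasites.

The student, however, is using pyrimethamine, an antifolate. Longer incubation reveals no advantage for this mutant in pyrimethamine, so there is no late difference for a day-7 reading to miss.

The standard procedure applies. Fix with 100% methanol, stain with crystal violet and count the plaques. For each line and concentration, calculate percent survival as 100 × plaques in drug / plaques in solvent. Using each line's own solvent wells corrects for differences in the viability of the inocula. Then compare the two dose-response curves.

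The student should fix on day 7 as planned and, provided the solvent wells contain plaques, score both lines as sensitive at any concentration that leaves their wells empty.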